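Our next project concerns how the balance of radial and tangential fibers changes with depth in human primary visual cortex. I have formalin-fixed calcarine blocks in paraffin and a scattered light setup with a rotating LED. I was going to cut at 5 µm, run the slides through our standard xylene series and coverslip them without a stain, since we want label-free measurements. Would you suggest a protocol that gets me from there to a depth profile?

Move the scan ahead of the xylene series. In at least some 5 µm sections of human visual cortex, gray matter yields orientations while embedded, then gives only noise once dewaxed and left unstained. The white matter beneath remains measurable, so your plan could produce an attractive map that is empty across the layers you care about.

1. Cut perpendicular to the cortical surface, note the knife direction, and dry the sections onto slides with their paraffin intact.
2. Find a separate exposure for these much brighter slides. As a guide, one camera and lamp combination needs about 7 ms with wax and 125 ms otherwise. Check yours for saturation at every LED position.
3. Acquire a full rotation and extract each pixel's orientations from its pairs of scattering peaks.
4. Inspect the cortex before releasing the slide. You want well-defined pairs and locally coherent directions. Radial fibers should turn as the cortex folds, whereas knife marks run straight across it.
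5. Now dewax, stain with Luxol fast blue and a cellular counterstain, and register a brightfield image to the first scan to locate the layers.
6. Rescan the stained slide with the exposure reset. Staining returns some of the gray matter signal, possibly with gaps, and you should see a broadly similar pattern. Both scans use the same technique, so their agreement leaves absolute accuracy an open question.
7. In the paraffin map, measure the acute angle between each orientation and the local normal to the pia. Choose cutoffs in advance, such as under 30° for radial and over 60° for tangential. Plot each fraction against relative cortical depth, along with the share of pixels that gave an orientation.

Build every donor's profile from the scan in wax, and send no slide to xylene until that scan is saved and checked.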